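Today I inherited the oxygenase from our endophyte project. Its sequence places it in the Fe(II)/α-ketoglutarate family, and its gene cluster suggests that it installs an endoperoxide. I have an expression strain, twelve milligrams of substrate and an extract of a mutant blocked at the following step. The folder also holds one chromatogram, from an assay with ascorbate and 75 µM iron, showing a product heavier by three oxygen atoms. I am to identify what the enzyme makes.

Rushing that peak into the NMR tube could give me a correct structure for the wrong compound. Unbound Fe(II), which ascorbate keeps reduced, can cleave a peroxide and rearrange it without changing its mass. The chemistry is established, but evidence from enzyme assays is sparse, so I need my own comparison.

1. I will purify the protein without chelators to retain its iron.
2. Most importantly, my main reaction gets no added iron. It will contain 50 mM Tris-HCl at pH 7.5, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and about 10 µM enzyme. I will incubate at 30 °C for 2.5 hours, sampling earlier too.
3. A parallel tube gets 100 µM FeSO₄.
4. One control gets 1 mM EDTA, and another lacks α-ketoglutarate. Turnover without a supplement would not prove metal independence, and tightly bound iron may resist EDTA.
5. I will quench without acid, which can also cause rearrangement. EDTA at this stage cannot reverse earlier damage.
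6. I will compare retention times at gains of 31.990 and 47.985 Da, including in the mutant extract. Any peak that supplants another of equal mass when iron is added is suspect.
7. I will scale up the condition that preserves the original product, then expose a little to Fe(II) and ascorbate without enzyme to see whether the isomer appears.
8. Because NMR shows an O–O bond only indirectly, I will try hydrogenolysis over palladium on carbon, expecting a gain of 2.016 Da. The diol may rearrange, or I may get an intractable mixture.

If the protein is inactive alone, I can load it with iron and desalt it, or titrate up to roughly one equivalent, choosing by product identity rather than substrate consumption. If both tubes give the same products, I can supplement normally.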